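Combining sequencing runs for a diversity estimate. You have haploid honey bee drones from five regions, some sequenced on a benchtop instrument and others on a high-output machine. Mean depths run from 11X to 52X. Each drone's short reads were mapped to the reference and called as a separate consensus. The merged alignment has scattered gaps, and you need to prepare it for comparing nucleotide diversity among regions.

Do not delete every column with missing calls. Variable sites fail most often, so this discards much real variation and favors reference-like sequence. Choose among drones instead, since shallow genomes look artificially similar. Plot each drone's depth against its distance to the reference and to a fixed panel equally related to all regions. Keep drones above the depth where distance levels off. For each pair, divide differences by all sites called in both, then average within regions. Compare regions lacking two deep drones only with similar-depth drones from one well-sampled region.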